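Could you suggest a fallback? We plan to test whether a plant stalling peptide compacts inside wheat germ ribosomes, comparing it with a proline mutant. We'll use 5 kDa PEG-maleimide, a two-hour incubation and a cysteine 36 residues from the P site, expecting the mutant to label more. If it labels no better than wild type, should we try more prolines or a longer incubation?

Before either, consider that your test rests on the absolute height of a signal in two different molecules. Whenever a side characteristic also sets that height, it can inflate, cancel or reverse the contrast you want. Disease genes, for example, can look less clustered in interaction networks than random genes, yet more clustered than genes with matching functions.

Your side characteristic would be the most labelling each construct allows outside the ribosome. With one bacterial arrest peptide, that is about a quarter for extended variants and nearly half for the compact wild type, possibly because of shielding beyond the exit. I can't say that your plant peptide behaves so. If it does, you could discard a proline mutant that had extended the chain exactly as intended.

I'd try more positions next, since compaction shows in where labelling declines from a construct's own plateau. Cover 20 to 45 residues from the P site at five-residue spacing in both peptides, adding sites if either end isn't flat. The outer sites will tell you whether the plateaus differ. Scale each curve to its own, and look for the mutant to cross one half nearer the P site.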